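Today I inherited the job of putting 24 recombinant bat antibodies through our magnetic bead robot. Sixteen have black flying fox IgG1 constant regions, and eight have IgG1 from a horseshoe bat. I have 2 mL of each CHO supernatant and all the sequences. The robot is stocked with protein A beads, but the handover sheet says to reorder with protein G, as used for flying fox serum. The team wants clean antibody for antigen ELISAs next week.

Before I reorder, I need to ask what that advice was based on. Serum may hold several subclasses, while each of my wells holds one. Recombinant black flying fox IgG1 purifies on protein A as well as on protein G, whatever the reason for the serum preference. Beads recognise the same Fc surface as columns, so the same reasoning should apply.

1. I will verify the subclasses from the sequences. The sixteen flying fox constructs can begin on protein A, which also spares them protein G's usual pH 2.7 elution.
2. For the horseshoe bat, I have only prediction to go on. I will align its Fc with human IgG1 and mark the CH2–CH3 residues that touch each ligand. If the protein A set is largely intact, I will try those beads too.
3. I will pilot one clarified supernatant per species alongside human IgG1, with beads in excess. I will wash in 25 mM Tris, 25 mM NaCl, pH 7.4, and elute in 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Prompt neutralisation and exchange into PBS come next.
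4. I must stop the robot discarding the depleted supernatant, since that is my flow-through. I will blot equivalent portions of input, unbound material and eluate for heavy chain. Leftover free light chain would tell me nothing about capture. If plenty of intact antibody remains despite spare bead capacity, that species moves to protein G.
5. I will expect reduced bands around 50 and 25 kDa, allowing small shifts from the human chains, and a size-exclusion peak matching the control.
6. I will test the anti-bat secondary on both constructs before checking antigen binding. These reagents vary, so a weaker signal alone will not convince me that the beads did harm.

I cannot assume equal yields from the two ligands, so I will record pilot recovery before running the full plate.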